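A protein engineer would expect a substitution that TEV protease tolerates in a tube to be tolerated in cells. Yet where a neighbouring folded domain probably obstructs the cutting site, that substitution can almost abolish cleavage. Performance measured in one setting is easily mistaken for a fixed property of the reagent.

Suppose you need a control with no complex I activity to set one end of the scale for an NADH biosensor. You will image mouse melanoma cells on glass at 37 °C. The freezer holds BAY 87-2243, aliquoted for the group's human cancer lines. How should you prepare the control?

Our experience of this drug comes from other cells, and expectations pull a new system toward the familiar one. The human lines stand where the test tube stood, although the mechanisms differ. Their dose may leave the mouse enzyme working, shortening your scale and inflating every response expressed against it.

Complex I doses must be set for each model. Full blockade can take 20 µM in mouse melanoma against 1 µM in human lines.

1. Titrate oxygen consumption in the sensor line to at least 20 µM.
2. Add oligomycin, separately titrated FCCP, and then rotenone with antimycin A.
3. Subtract the final rate from the FCCP rate, and adopt the lowest dose giving nearly zero.
4. Judge specificity by unimpaired growth of complex I knockouts, given pyruvate and uridine, whatever the dose.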